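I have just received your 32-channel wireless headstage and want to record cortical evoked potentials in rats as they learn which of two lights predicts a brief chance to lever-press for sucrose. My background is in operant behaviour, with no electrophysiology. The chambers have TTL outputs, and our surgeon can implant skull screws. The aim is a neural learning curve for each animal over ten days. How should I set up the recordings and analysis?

I'd use six epidural screws, placed bilaterally over visual, parietal and frontal cortex, with reference and ground over the cerebellum. Disable the spare channels. Pretrain lever pressing, implant, allow 7 to 10 days' recovery, then habituate the rats to the headstage.

Sample at 1 kHz or more, with a passband of about 0.1 to 300 Hz if available. Send light, lever and reward TTLs to the acquisition system, checking voltages first because many chamber lines carry 28 V. Measure the wireless delay with a test pulse, and confirm battery life and reception inside the closed chamber.

Aim for 60 to 100 trials per light daily, counterbalancing which predicts reward. Use a 500 ms light and insert the lever 1.5 to 2 seconds after onset, keeping its noise out of the response. Vary the intertrial interval around 20 seconds so licking has finished.

Filter at 0.1 to 40 Hz, epoch from 200 ms before to 1000 ms after each light, subtract the baseline, and reject artifacts. Plot each rat's daily difference in mean amplitude between lights, with bootstrap intervals, beside its press latency. If that is noisy, pool pairs of days.

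Pilot two rats first to confirm a clear visual response and fix your measurement window. Record video too, since turning toward the rewarded light can itself mimic neural learning.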